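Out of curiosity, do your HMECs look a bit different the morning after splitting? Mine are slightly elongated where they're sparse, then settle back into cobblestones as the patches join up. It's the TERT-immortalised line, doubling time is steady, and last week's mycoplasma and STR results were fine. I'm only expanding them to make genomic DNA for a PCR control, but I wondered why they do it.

That's normal for HMECs, including TERT-immortalised ones, and it mostly reflects whether they have neighbours:

1. Splitting breaks their cell junctions and attachments, so the next morning they're still spreading and laying down matrix.
2. Sparse cells crawl, encouraged by the EGF in the medium. A moving cell has a leading edge and a trailing tail, which makes it look elongated.
3. As patches meet, E-cadherin junctions form, movement slows and actin reorganises around the cell borders, packing them into cobblestones.

With steady doubling, clean mycoplasma and STR results, and cobblestones returning each time, there's nothing to fix. Carry on and harvest at around 80 to 90% confluence. A million cells should give you several micrograms of genomic DNA, which is plenty for a PCR control.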